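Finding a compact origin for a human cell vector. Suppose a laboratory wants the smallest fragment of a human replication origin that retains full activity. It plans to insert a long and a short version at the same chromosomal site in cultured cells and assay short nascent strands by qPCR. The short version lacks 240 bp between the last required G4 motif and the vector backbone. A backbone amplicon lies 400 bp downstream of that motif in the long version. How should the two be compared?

Measure both at the same distance from the motif. The backbone amplicon would sit at 400 bp in one construct and 160 bp in the other, counted 3′ along the G-rich strand, so sharing primers changes the measuring position along with the origin. Give the short version an amplicon about 240 bp further into the backbone, and calibrate each pair on genomic DNA from its own line to account for unequal efficiency.

Is this sure to change the answer? It reliably removes most of the apparent gain for a shortened β-globin origin at one locus in chicken DT40 cells, where measuring just under 200 bp closer about doubles the signal. The effect is not established for human origins, and that factor cannot be borrowed as a correction. To gauge it here, run both calibrated amplicons on one nascent strand preparation from the short construct. A difference beyond replicate scatter shows that amplicon choice matters.

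Choose the fragment for the vector from the readings made about 400 bp from the motif in both constructs.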